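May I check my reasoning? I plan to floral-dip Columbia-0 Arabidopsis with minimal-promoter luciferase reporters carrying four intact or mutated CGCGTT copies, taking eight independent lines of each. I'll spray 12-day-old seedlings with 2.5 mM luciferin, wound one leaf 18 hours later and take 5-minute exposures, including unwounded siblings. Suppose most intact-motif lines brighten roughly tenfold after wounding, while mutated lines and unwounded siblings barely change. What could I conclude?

Let's put the comparisons on the board. Wounded against unwounded siblings tells us whether the injury changes the signal. Intact against mutated copies, with the same minimal promoter and luciferase, tells us whether that change depends on the motif. We then need to ask what else could make only the wounded, intact-motif plants brighten.

First, a wound might admit more luciferin or change local oxygen and ATP, giving more light without more transcription. To explain our result, that would have to produce a tenfold increase. But the substrate has had 18 hours to spread through these small seedlings, and the mutated lines receive the same spray and injury. Provided their basal glow is measurable, a general boost to the light reaction would show up there too. The long preincubation also runs down previously accumulated luciferase activity, helping the signal track new synthesis.

Second, floral dipping puts each transgene in a different genomic setting, so a line could land beside a wound-responsive enhancer or be silenced. That can readily explain an odd line, including an intact one that fails to respond. It would be very unlikely to put most of eight intact insertions beside such enhancers while sparing or silencing all eight mutated ones.

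So we can conclude that four copies of CGCGTT, in this construct, are sufficient to confer wound-inducible expression on a minimal promoter in Arabidopsis seedlings, and that the response depends on the bases we mutated. That is good evidence for a functional wound-responsive cis-element. The tenfold figure describes the reporter's light output, and the experiment leaves open whether a single copy suffices, whether native promoters require the motif, and whether other stresses activate it too.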